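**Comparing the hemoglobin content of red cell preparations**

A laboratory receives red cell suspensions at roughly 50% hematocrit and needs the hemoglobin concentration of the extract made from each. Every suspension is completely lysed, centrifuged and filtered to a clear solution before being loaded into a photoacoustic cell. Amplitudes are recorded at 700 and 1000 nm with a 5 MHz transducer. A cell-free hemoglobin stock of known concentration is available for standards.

Before converting amplitude to concentration, consider whether the samples differ in their proportion of intact cells. In concentrated, partly lysed blood, near-infrared amplitude declines with lysis even at constant total hemoglobin, and the apparent concentration follows the surviving cells. Here, every sample is fully lysed and filtered before measurement, and the standards are also cell-free. No difference in cell integrity remains, so ordinary calibration is appropriate.

1. Dilute the stock to make a series of standards, and include a buffer blank. The blank matters because water absorbs appreciably at 1000 nm.
2. Measure the blank, standards and extracts in the same cell, holding temperature and geometry constant. Match their buffers as closely as practical.
3. Divide each peak-to-peak amplitude by incident fluence and receiver gain, and correct for the blank.
4. Solve Pi = εHb(λi)·a + εHbO2(λi)·b for a and b, where Pi is the corrected amplitude at each wavelength and the ε terms are the extinction coefficients of deoxyhemoglobin and oxyhemoglobin.
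5. Calculate T = a + b, and plot it against the known concentrations of the standards. Over the linear range, fit T = m·C + c.
6. Obtain each unknown concentration from C = (T − c)/m. If an extract lies above the calibrated range, dilute it, measure again and multiply by the dilution factor.
7. Run replicates to establish precision, and remeasure one standard at the end to detect drift. Confirm a few extracts with a routine spectrophotometric hemoglobin assay.

The results can be read at face value. An extract whose calibrated value is a fifth below another's contains about a fifth less hemoglobin per unit volume. Report the concentrations with their replicate uncertainty. There is no need for an unlysed reference or a correction for cell breakage.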